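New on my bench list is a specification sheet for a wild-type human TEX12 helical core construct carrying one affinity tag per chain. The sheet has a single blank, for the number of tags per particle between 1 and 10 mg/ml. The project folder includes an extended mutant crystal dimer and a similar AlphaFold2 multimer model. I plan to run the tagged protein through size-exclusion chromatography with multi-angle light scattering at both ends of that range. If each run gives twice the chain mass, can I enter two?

Those models make me pause, because I know where they mislead. For the wild-type TEX12 core, taking a dimer mass as confirmation of the extended structure gives a length up to double the true one. The dissolved dimer is compact, most plausibly because its chains turn back on themselves. If I had to state the particle's length, I would need small-angle X-ray scattering on this construct.

But the blank asks for a count. Two chains carry two tags whether they lie straight or bent, and the mass from light scattering doesn't depend on my choosing between those shapes. I'm also weighing the tagged protein itself, so I borrow nothing from the mutant or the prediction. The ordinary measurement answers the question, and I'll do it in the ordinary way.

First, I'll calculate the mass of one chain from the construct's sequence, including the tag. On such a small protein, leaving the tag out would noticeably distort the ratio.

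Second, I'll equilibrate the column in the storage buffer until the light-scattering and refractive-index baselines are flat, and spin the samples to remove particles.

Third, I'll inject at about 1 and 10 mg/ml. For each run, I'll use the refractive-index signal for concentration, with the usual protein increment of about 0.185 ml/g, and calculate molar mass across the main peak.

Fourth, I'll divide that mass by the single-chain mass. With one tag on every chain, the quotient is also the number of tags per particle. A value that fell on dilution would mean that the assembly was coming apart, whereas two at both loadings means that the count is steady.

If the runs come out as supposed, I'll enter two tags per particle, record the buffer and loading concentrations, and hand in the sheet.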